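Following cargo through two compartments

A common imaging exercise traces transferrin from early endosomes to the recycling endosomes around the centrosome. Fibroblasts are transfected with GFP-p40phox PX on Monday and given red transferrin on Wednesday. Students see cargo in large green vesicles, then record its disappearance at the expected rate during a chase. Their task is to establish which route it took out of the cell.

A release rate cannot identify a route. The PX marker binds PI3P and withholds it from the cell's own proteins, so it can act like a Vps34 inhibitor. The pericentriolar compartment may vanish even though it carries little marker, while transferrin departs at its usual speed, probably from early endosomes.

The route must therefore be examined spatially.

1. Prepare untransfected, GFP-only and non-binding R57Q controls alongside the PX cells.
2. Load transferrin for 45 minutes, fix, and stain for Rab11a and γ-tubulin.
3. Acquire confocal sections through the whole cell.
4. Draw a 90-degree sector facing the centrosome and extending half a nuclear diameter. Treat the space beneath the nucleus as a second zone and the remainder as periphery.
5. Subtract background, express each zone's Rab11a as a fraction of the total, and measure transferrin overlap with Rab11a.

Roughly half of Rab11a normally lies in the sector. Affected cells instead show scattered puncta containing little transferrin. Score pale cells as carefully as bright ones, since they can also be disturbed. This behaviour is known mainly qualitatively from fibroblasts, so other cell types need their own check.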